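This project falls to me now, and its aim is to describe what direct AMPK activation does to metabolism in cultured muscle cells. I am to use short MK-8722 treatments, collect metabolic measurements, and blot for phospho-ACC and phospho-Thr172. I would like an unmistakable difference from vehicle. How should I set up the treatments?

Measurements from C2C12 cells given 10 µM MK-8722 for a serum-free hour come from cells with impaired respiration, while those at 1 µM do not. Dosing high for a clear difference could have me crediting direct activation with mitochondrial trouble.

I'll leave 10 µM out of the main experiment and run a DMSO-matched dilution series centred on 1 µM. If phospho-Thr172 tracks phospho-ACC upward, I'll test respiration, dropping lower or swapping compounds if it suffers. My working dose will be the lowest with a strong phospho-ACC band and no sign of stress.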